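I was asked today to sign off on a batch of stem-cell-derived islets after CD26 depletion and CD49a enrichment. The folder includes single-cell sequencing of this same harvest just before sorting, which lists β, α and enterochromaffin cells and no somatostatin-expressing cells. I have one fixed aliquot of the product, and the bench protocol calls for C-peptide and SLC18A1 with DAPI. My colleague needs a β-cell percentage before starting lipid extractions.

Does that panel suit this batch? When a culture contains δ cells, they can follow β cells onto CD49a beads, and the second antibody then needs to be somatostatin. Reports on this are mixed, so it is worth checking for each preparation. Here the starting material has already been profiled and had no δ population to carry over. It did contain enterochromaffin cells, which makes SLC18A1 a sensible partner.

I will follow the protocol, count several hundred well-separated cells, and report those positive only for C-peptide as a percentage of all nuclei.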